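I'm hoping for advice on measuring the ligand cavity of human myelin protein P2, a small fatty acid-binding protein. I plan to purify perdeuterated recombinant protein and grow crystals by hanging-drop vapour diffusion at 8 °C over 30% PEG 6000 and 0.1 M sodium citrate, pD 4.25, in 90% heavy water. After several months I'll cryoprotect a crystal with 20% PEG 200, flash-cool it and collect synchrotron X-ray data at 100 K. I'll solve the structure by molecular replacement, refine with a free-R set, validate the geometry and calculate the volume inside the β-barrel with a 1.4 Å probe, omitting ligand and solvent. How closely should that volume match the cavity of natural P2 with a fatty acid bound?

The first question is whether the crystallised protein will contain a ligand. None is added, but recombinant P2 normally picks up fatty acids from its bacterial host and retains them through purification unless deliberately delipidated. Citrate buffer at pD 4.25 could weaken binding by protonating the carboxylate, but that group is buried against arginine and tyrosine side chains, and the tail has little reason to leave for water, even over months. PEG 6000 acts mainly from outside the barrel. PEG 200 is small enough to enter, but a brief soak is unlikely to displace the fatty acid. Even partial loss would matter little, because barrels in this family keep much the same shape when water replaces ligand.

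The second question is whether the conditions deform the barrel. Perdeuteration and heavy water slightly alter stability and solubility but leave heavy-atom positions almost unchanged. Growth at 8 °C and lattice contacts may favour one conformation of the portal side chains. Flash-cooling typically shrinks a protein by roughly 1–3% in volume, and cavities by somewhat more, while X-ray damage at 100 K mainly affects susceptible side chains. A 10% change in a cavity of this size would require the whole wall to move by roughly 0.2 Å, so these effects should mostly be smaller than that.

Finally, deleting ligand and solvent for the calculation leaves the walls in their bound positions, as intended. However, a 1.4 Å probe can escape through the portal, so the boundary definition and treatment of hydrogens can shift the number more than the sample preparation does.

The volume should closely match that of natural, fatty acid-bound P2, to within roughly 5–10% and perhaps slightly on the small side. The fatty acid should be confirmed in an omit map, and any comparison should use the same program, atomic radii and portal boundary.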